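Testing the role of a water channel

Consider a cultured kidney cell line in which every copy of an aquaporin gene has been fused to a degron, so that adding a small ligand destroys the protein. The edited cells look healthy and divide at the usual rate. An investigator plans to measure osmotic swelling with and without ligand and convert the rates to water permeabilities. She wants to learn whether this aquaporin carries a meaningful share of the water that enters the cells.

A hasty reading would take equal permeabilities to mean that the aquaporin is unnecessary. Yet equal values would also appear if the edited cells had lost the channel's contribution before any ligand was added. Comparing a line with itself hides whatever is wrong in both conditions, and normal division does not prove normal transport.

Such a hidden deficit is known in a malaria parasite line with a tagged, chimeric channel protein under translational control, where its cause is unresolved. That does not show that degron lines are commonly impaired. It is a risk here, and it can be checked as follows.

First, culture the unedited parent beside the edited line, and treat each with ligand or vehicle. Match confluence and assay conditions.

Second, measure absolute water permeability in at least three independent experiments. Do not express results only as a percentage of the untreated edited cells, because that discards the baseline you need to examine.

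Third, compare treated and untreated parent. If the ligand itself changes permeability, adjust the dose or correct for the effect.

Fourth, compare each edited condition with the parent, and only then with the other. This step matters most. If the untreated edited cells match the parent within a margin chosen beforehand, they are a valid reference. A clear fall on depletion shows that the channel contributes whatever the baseline, provided that the ligand alone has no effect.

Fifth, if the baseline is low, blot both lines with an antibody to the native aquaporin, and try a second clone before blaming protein amount. If depletion has no detectable effect, consider a knockout in the same background and check transcripts of related aquaporins, which may compensate.

When both edited conditions are equally low, report that the line is impaired and that depletion had no detectable further effect. Conclude neither that the aquaporin is dispensable nor that it explains the deficit.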